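## Closing the end-tidal CO2 gap

When estimating arterial PCO2 (PaCO2) in ventilated patients, you expect end-tidal readings to run low because dead space dilutes the breath. A breath hold should only narrow that gap. In fact, a 10-second end-inspiratory hold followed by a 4-second expiration removes the whole average underestimate. Instead of reading about 11 mm Hg low in ARDS and 5–6 low under anaesthesia, that exhalation reads 1–2 above pre-hold PaCO2. Scatter also shrinks in ARDS, from a standard deviation (SD) near 6 mm Hg to about 3, but stays near 3 under anaesthesia.

One guess is that gas mixes, collapsed alveoli reopen and slow ones empty. Alternatively, CO2 accumulating during the hold may offset persistent dilution, in which case agreement could fail when dead space, cardiac output or hold length differ. A closed gap therefore does not show that dead space has gone.

The effect holds with side-stream capnography in stable, deeply anaesthetised adults with non-severe COVID-19 ARDS or undergoing major cancer surgery. It isn't established in severe or non-COVID ARDS, hypocapnia, haemodynamic instability, brain injury, obstructive disease or embolism, so keep using blood gases there.

## Taking the post-hold reading

Use the hold to remove the average underestimate in passive patients whose circulation can tolerate apnoea or sustained inflation. Set 10 breaths per minute with an inspiratory-to-expiratory ratio near 1:2, hold for 10 seconds, and read the end of the first exhalation. Then restore the previous settings. Allow for individual errors up to about 8 mm Hg either way.

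If your ventilator cannot pause, start with sustained inflation at 30 cm H2O for 10 seconds. This is workable, but its own accuracy isn't established, so confirm that it reads about 1–2 mm Hg above paired blood gases.

A post-hold reading above roughly 48 mm Hg can flag hypercapnia with few false alarms, but can miss a fifth to a third of cases. Treat these figures as rough and probably optimistic.

## Choosing between the hold and a blood gas

Don't rely on adding a fixed amount to ordinary readings, because their gap varies and grows with PaCO2, becoming very unpredictable above 50 mm Hg.

At clinically needed blood gases in several stable patients, record ordinary end-tidal PCO2, then the value after a 4-second expiration alone, then the value after the full manoeuvre.

Skip the hold if long expiration alone agrees with PaCO2. Use the hold if only the full manoeuvre agrees, reading about 1–2 mm Hg high with an SD near 3. If neither agrees, or an error of 8 mm Hg would change treatment, draw a blood gas.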